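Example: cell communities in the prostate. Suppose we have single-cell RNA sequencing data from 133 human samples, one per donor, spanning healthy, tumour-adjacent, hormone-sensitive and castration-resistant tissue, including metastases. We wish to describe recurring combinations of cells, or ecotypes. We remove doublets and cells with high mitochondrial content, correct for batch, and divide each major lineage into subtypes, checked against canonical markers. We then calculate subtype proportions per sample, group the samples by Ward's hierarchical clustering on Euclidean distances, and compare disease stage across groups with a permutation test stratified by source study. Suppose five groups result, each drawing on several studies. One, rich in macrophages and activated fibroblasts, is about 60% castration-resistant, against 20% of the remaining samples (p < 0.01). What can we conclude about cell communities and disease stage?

The first thing I would consider is whether sample handling could have produced the group. Dissociation and sorting strongly affect how many fibroblasts, macrophages and epithelial cells are recovered, and correcting expression for batch does not correct those proportions. To explain your result, though, handling would have to track disease stage within studies, because your permutations compare stages only within each source. With every group also drawing on several studies, a laboratory's protocol is an unlikely explanation.

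Sampling site also deserves thought, since castration-resistant samples are more likely to be metastases and to carry cells from the host organ. This would change the interpretation if the group were essentially a collection of samples from one metastatic site. Simple admixture from lymph node or marrow would mainly add lymphoid or other blood-forming cells, so it is a less natural explanation for macrophages together with activated fibroblasts. Site could still contribute, and tabulating it by group will show whether the pattern also occurs in the prostate itself, but it would not erase the observed association with stage.

Finally, proportions sum to one, so losing epithelial cells raises the share of everything else, and Euclidean distances give most weight to abundant, variable subtypes. That would matter for a claim about absolute cell numbers or exactly five natural classes. It does little harm to your aim of describing recurring compositions.

You can conclude that these samples can be described by five ecotypes seen across studies, and that the one relatively rich in macrophages and activated fibroblasts is associated with castration-resistant disease. Such samples are about three times as frequent in that group as elsewhere, at 60% against 20%, and the association holds after accounting for source study. The ecotype is not exclusive to that stage, and the result leaves open whether it contributes to resistance or follows from progression and treatment.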